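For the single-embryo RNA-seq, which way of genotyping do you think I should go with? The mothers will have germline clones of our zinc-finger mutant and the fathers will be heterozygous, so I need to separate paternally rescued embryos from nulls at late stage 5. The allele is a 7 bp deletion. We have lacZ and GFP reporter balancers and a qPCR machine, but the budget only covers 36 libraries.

I'd genotype each embryo by PCR across the deletion before making libraries, then confirm from the reads. That spends all 36 libraries on embryos you want. GFP generally matures too slowly for reliable live sorting at stage 5, and lacZ staining requires fixation.

- Dechorionate, stage under halocarbon oil by how far the membranes have advanced, and photograph each embryo. Crush it thoroughly in TRIzol and store at minus 80°C. Collect about 60 to allow for losses and close stage matching.
- Extract RNA with glycogen as a carrier, and recover DNA from the interphase and organic phase. Practice on spare embryos, since DNA recovery is the fiddly part.
- Use a qPCR primer whose 3′ end sits in the deleted bases, so that it detects only the wild-type allele, alongside a control amplicon. Rescued embryos give both products and nulls give only the control. Alternatively, run an 80 to 100 bp product spanning the deletion on 10 to 12% polyacrylamide.
- Use fathers carrying the lacZ balancer and add a lacZ amplicon as a second call. Drop embryos with weak controls or conflicting results, so that a failed reaction never becomes a null.

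If DNA recovery is erratic, use about a tenth of each RNA sample for RT-qPCR against lacZ and a housekeeping transcript. This needs an early driver such as ftz or hunchback, and is the easier route if a pilot gives two clean groups of about equal size. Run that pilot on embryos from mutant clones, since losing the maternal factor might silence the reporter and make rescued embryos look null. Sequencing blind is reasonable only if your gene is well transcribed zygotically at this stage and your reads cover the deletion, which 3′ counting libraries may miss.

I'd sequence 12 nulls, 12 rescued embryos and 12 controls from clones of the unmutated FRT chromosome, mixing groups across preparation batches. Add a Y-linked PCR to balance the sexes. Only rescued embryos inherit the balancer, so either split your controls by balancer too, or use mutant over wild-type fathers and rely on the deletion assay.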